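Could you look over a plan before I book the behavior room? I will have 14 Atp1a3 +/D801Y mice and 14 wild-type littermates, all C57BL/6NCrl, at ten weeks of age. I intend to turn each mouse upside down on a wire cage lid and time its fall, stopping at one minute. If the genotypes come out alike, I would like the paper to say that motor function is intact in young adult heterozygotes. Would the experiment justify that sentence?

No. Expect similar lid times even though these mutants have a large motor deficit. On a thin rod they drop much sooner than wild types and struggle to lift their hindlimbs. On the lid they move less and sometimes hook their hind paws and wrap their tails, which probably helps them stay up.

I would revise the booking as follows.

1. Film the lid trials, and score movement, hooking and wrapping as well as time.
2. Test all 28 mice on a rod too, balancing the order and resting them between tests. Using the same animals will establish whether the task itself accounts for the different outcomes.
3. Use a metal rod 3 mm across and 36 inches long, fixed between posts 24 inches above padding. Allow three trials of up to 60 seconds.
4. Record fall time, hindlimb lifting and travel, counting arrival at a post as success.

If the mutants fall early only from the rod, write that they have a motor deficit that lid time misses. Poor control could also produce that result, so take grip meter readings before using the word "weakness."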